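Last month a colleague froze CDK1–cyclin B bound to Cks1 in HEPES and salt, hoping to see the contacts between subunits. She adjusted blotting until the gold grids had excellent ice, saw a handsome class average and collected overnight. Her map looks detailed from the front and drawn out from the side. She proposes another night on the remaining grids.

Review: The particles mostly face one way, so another night would repeat the same information, and tilting would fill the gap only partly. She should make new grids at 0.4 mg/mL protein with 200 µM of a short, lysine-rich cryo-EM additive peptide, alongside grids without it. The benefit is not well established across complexes, so she should take at least 500 movies of each through 3D refinement and compare viewing angles and directional resolution. A full session is justified once views are widespread and the density looks sound from every side.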